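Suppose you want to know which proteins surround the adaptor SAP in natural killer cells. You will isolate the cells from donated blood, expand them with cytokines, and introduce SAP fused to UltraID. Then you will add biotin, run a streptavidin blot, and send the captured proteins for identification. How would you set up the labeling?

Bands on that blot arise when the ligase activates biotin and tags nearby proteins, on top of the proteins the cell biotinylates naturally. You need enough enzyme, biotin and time to rise above that background.

In FLYRD18 cells, 50 µM for ten minutes is enough. In expanded primary human T cells, it gives no clear signal. There you start at 500 µM for sixteen hours, which works for the bait ZFP36L1. Why the difference? Perhaps the cells' own demand for biotin, perhaps little ligase, perhaps slow entry.

For NK cells and SAP, treat that failure as something to check for before spending your donor material. Verify the fusion is made, and prepare UltraID-GFP as your control. Cross 50 and 500 µM with ten minutes, two hours and sixteen hours, keeping solvent and activation state alike. Blot these beside a cell line carrying your construct and given the usual pulse. Then take the smallest dose and briefest incubation that leaves viability unchanged and clearly exceeds both untransduced cells and transduced cells given only solvent.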